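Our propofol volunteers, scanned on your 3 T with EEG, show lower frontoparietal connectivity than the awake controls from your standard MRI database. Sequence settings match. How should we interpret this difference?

Reduced frontoparietal connectivity is a well-established effect of propofol, but this comparison can't isolate it, because the groups presumably also differ in wearing the EEG cap. I'd work through these contributions.

1. Propofol probably explains at least part of it. The best test is sedation against an awake baseline in the same people with the cap on, supported by a relationship with dose, responsiveness or EEG slowing.
2. The cap and leads can reduce signal and temporal SNR in superficial cortex, weakening correlations despite matched sequences. Compare temporal SNR maps in your regions, and check that the head coil was the same. Inspect each person's mean image and analysis mask too, since an intensity-based mask such as SPM's default can discard darkened cortex. Restore coverage where usable signal remains, then check whether volunteers with more signal loss have lower connectivity. Rescaling the intensity won't repair temporal SNR.
3. Motion often changes under sedation and can weaken long-range connectivity. Reprocess both groups identically, then match on framewise displacement and retained scan time.
4. Propofol alters breathing, carbon dioxide and blood pressure. Check your monitoring records, and repeat the analysis with and without global signal regression.
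5. The cohorts may differ in age, eyes-open instructions or scan date, so match controls on these.

If you have no awake baseline, bring the volunteers back for one with the cap, ideally adding a run without it to estimate the equipment effect. Covariates can't separate cap from drug when the two coincide completely. Failing that, find awake EEG-fMRI controls, or report a group difference consistent with propofol and state the confound.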